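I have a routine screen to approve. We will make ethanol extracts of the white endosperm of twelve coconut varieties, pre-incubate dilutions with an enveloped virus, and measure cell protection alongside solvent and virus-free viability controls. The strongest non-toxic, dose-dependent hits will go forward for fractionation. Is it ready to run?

This ranks related mixtures by total effect, which can mislead when they share a potent trace ingredient. In plant screens I think of pheophorbide A, which can supply a leaf extract's whole protection even in the dark. Labs report mixed results, so with leaves I would check: quantify it, predict its effect from the pure compound's curve in our assay, and favour extracts exceeding that prediction.

But that pigment comes from chlorophyll, and coconut endosperm is not green tissue. With no meaningful source, its predicted contribution is zero, and subtracting it would leave the order unchanged. Solvent effects and toxicity already have their controls. I'll approve the plan as written and rank by measured protection.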